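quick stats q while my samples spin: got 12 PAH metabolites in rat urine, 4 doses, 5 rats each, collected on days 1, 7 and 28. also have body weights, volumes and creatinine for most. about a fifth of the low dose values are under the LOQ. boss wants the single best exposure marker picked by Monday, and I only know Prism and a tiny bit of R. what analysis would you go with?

I'd regress log urinary concentration on log dose for each metabolite, separately for each day, and pick the one with the best worst-day R² and a slope near 1. That favors a marker that works whenever you sample, avoids treating repeat collections as independent, and is all doable in Prism. Use dose in mg/kg. If one group is a control, leave it out of the fit and use it to check background.

First, count values below the LOQ per metabolite and shortlist those measurable in nearly all low dose samples. For the few remaining gaps, use the instrument's estimate if available, or LOQ/2, and check that substituting the LOQ doesn't change the winner.

With 24-hour collections from uniformly housed rats, multiplying by volume can add more collection error than it removes dilution noise, even for polar metabolites. Check that volume doesn't vary with dose, then try amount excreted (per kg, since the rats grow) in the same animals. Keep concentration unless amount fits clearly better.

Plot individual rats for the top three, looking for separation between neighboring doses and little shift from day 1 to 28, since PAHs can induce their own metabolism. Repeat with creatinine correction where you have it, and make that primary if the marker is meant for spot samples.

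With five rats per group, small R² differences are ties, so let sensitivity and assay reliability decide. A mixed model with rat as a random effect can wait for the paper.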